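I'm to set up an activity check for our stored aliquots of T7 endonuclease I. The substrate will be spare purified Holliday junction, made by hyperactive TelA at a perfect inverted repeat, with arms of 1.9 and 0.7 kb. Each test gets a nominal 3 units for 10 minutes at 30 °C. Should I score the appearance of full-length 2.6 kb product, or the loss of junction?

Measuring activity by one product works only if the reaction dependably stops there. With a symmetric substrate I can't take that for granted, since whatever cuts one pair of strands may cut the equivalent pair too.

The 2.6 kb band needs two arms to remain joined. A good aliquot could leave very little of it, and I'd throw away working enzyme.

In fact, these junctions end up mainly as single arms under exactly these conditions. Symmetry is just a candidate explanation, and remaking the substrate with an asymmetric centre wouldn't reliably help. I'll score loss of the slow band, and confirm that 1.9 and 0.7 kb fragments appear in its place. Each gel will include junction without nuclease, to reveal any arms already present, and digested unreacted linear plasmid, to exclude cutting of the site itself.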